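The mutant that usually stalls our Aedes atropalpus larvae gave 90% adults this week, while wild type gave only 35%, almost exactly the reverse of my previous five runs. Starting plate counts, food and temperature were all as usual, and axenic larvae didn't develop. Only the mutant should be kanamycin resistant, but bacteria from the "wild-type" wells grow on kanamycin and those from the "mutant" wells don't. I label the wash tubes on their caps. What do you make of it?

The two strains were almost certainly swapped. The phenotype and the kanamycin marker have both reversed, and simple cross-contamination wouldn't explain the loss of resistant bacteria from the "mutant" wells. Read by marker, the mutant gave 35% adults and wild type gave 90%, in line with your other five runs.

The wash is the likeliest place, because detachable caps can go back on the wrong tubes. Otherwise, the tubes or plates were mixed up at inoculation, or the starter cultures or source plates were mislabelled. Here's how I'd settle it.

1. Save bacteria from several wells of each treatment now, along with any leftover cultures and your starting count plates.
2. Run colony PCR across the mutated locus on a few isolates from each, with known mutant and wild type as controls. This confirms identity independently of resistance.
3. Patch the freezer stocks, source plates, starter cultures and colonies from the count plates onto agar with and without kanamycin. The earliest reversed sample locates the mistake. Correct starters with reversed post-wash counts point to the wash, while correct count plates point to inoculation or well labelling.
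4. If the stocks are right, streak fresh plates and repeat. If they're reversed too, go back to the master stocks and check which other runs used those vials.

From now on, label tube bodies as well as caps, give each strain its own tape colour from culture to larval plate, and open only one strain at a time. Spot each final inoculum onto plain and kanamycin agar when you do the counts, so that you catch any swap the next morning.

Keep this run in your records with the original labels and the evidence for the swap. I'd leave it out of the main analysis, since you have five good runs. If PCR confirms the identities, you could include it relabelled, provided you say so and show that the conclusion holds without it.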